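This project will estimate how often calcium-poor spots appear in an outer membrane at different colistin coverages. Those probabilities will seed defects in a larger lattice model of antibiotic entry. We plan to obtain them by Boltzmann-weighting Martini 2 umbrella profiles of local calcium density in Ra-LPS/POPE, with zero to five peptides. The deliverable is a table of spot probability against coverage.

The table depends exponentially on the depleted side of each profile, which is where Martini 2 patches freeze. Ions, core sugars and water stop moving, and colistin shifts the onset toward higher calcium density. One density cutoff could thus select fluid states at one coverage and frozen states at another, despite good overlap and convergence.

First, we will sample ξ = N/(πr²), where N counts calcium through a smooth switching function within a cylinder that spans the bilayer, and r = 1.2 nm. Fitting F = k(ξ − ξ₀)² + c around each minimum will yield the preferred density ξ₀ and stiffness k.

Second, and most importantly, every window at every coverage will be screened before probabilities are calculated. We will average RMSF = √⟨|x − ⟨x⟩|²⟩ over lipid A phosphates, x being position, and graph it against ξ beside the value for an unbiased membrane without peptide. Fitted windows and those with reduced RMSF will get headgroup water density maps, each covering the last microsecond, to reveal the sharp peaks of immobilized beads.

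Third, comparisons resting entirely on windows with baseline mobility will stand within the model. Those involving frozen windows, including in the depleted tail, will be reported as confounded. We will try refitting over densities that are mobile at all coverages, recognizing that there may be no such interval or no change in the outcome. We will not extrapolate that fit into frozen regions.

Fourth, we will budget for CHARMM36 profiles with zero and one colistin. We expect slight softening there, against roughly doubled stiffness with peptide in Martini 2. Freezing probably accounts for the stiffening, but the models differ in both resolution and parameters, and disagreement will not identify the correct one.

The lattice model will receive a coverage trend only when it comes from mobile windows and its direction holds in both force fields.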